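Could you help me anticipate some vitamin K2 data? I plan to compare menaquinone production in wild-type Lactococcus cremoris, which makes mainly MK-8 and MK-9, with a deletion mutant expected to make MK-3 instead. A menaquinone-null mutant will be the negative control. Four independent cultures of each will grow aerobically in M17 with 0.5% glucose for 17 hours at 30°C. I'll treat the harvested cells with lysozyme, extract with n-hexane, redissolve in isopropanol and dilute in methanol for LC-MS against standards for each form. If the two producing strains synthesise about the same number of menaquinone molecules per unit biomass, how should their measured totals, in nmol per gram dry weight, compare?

Menaquinones sit in the cell membrane, held by their hydrophobic side chains. Lysozyme opens the wall, hexane recovers both short and long forms, and separate standards correct for their different LC-MS responses.

Could the shorter MK-3 escape into the medium? A large share would have to leave to distort your comparison. Even with three isoprene units it is practically insoluble in water, and M17 has no oil phase or added detergent to draw it out, so losses should be minor.

The two totals should therefore be about equal in nmol per gram dry weight, with mainly MK-8 and MK-9 in the wild type and MK-3 in the deletion mutant. The null should give essentially none.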